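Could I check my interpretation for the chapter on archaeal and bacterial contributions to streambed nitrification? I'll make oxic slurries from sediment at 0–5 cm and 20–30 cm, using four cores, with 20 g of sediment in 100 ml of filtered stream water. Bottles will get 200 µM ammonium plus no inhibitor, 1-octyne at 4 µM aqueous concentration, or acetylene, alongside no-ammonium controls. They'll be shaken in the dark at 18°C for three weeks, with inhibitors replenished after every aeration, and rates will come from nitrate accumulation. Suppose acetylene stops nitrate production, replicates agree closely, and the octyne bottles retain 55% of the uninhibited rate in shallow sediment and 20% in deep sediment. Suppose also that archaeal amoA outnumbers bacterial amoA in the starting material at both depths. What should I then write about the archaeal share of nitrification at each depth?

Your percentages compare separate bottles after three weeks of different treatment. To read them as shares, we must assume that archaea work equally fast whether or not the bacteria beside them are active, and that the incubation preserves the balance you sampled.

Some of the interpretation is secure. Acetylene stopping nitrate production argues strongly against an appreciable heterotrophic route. It says nothing, however, about a further assumption, that 4 µM octyne stops all the bacteria in both sediments. Replenishment replaces what aeration removes, but does not guarantee enough exposure for cells among particles that can absorb the compound. Any bacteria left active could multiply for three weeks, even from a small minority, and would do so reproducibly across replicates. If more escape in shallow sediment, you could get an apparent archaeal depth trend with no difference in archaea at all.

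So add final bacterial amoA counts to your starting ones, for each treatment and depth. An increase accompanying nitrate production in the octyne bottles would indicate that inhibition was incomplete.

Without evidence that it worked, report 55% and 20% as the fractions of nitrification resistant to octyne, state that they may include bacteria, and draw no archaeal depth trend. Call them upper bounds on the archaeal shares in these slurries. That wording also allows for archaea benefiting from reduced competition, and for the bottles drifting from the community you sampled.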